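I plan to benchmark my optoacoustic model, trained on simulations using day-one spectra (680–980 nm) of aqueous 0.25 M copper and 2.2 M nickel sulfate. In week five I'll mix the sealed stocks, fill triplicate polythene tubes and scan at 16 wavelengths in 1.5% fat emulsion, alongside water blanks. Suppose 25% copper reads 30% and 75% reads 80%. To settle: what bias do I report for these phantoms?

The obvious reading is a bias of +5 percentage points in copper fraction, since 30 minus 25 and 80 minus 75 both give 5.

That would be misleading if the stocks had changed by week five, leaving the model to interpret spectra it was never trained on. To explain the offset, copper absorption would have to rise relative to nickel absorption by roughly 30%. There is no plausible route to that here. The colour comes from hydrated Cu(II) and Ni(II) ions, which do not photobleach or oxidise in air, and their mildly acidic sulfate solutions keep for far longer than five weeks. Sealing prevents appreciable evaporation, and both stocks are below saturation at ordinary room temperature, although the nickel is fairly concentrated. The day-one spectra therefore remain a valid reference.

The straightforward reading holds. I will report that the model overestimates copper fraction by 5 percentage points at both 25% and 75% copper in these phantoms, in 1.5% fat emulsion, and give the spread across the triplicate tubes alongside it.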